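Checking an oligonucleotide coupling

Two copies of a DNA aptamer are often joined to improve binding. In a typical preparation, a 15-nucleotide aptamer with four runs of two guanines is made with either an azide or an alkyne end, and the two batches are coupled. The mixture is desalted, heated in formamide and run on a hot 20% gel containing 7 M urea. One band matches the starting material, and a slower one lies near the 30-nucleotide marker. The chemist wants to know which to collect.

Collect the slower band. With guanine-rich DNA, it is worth asking whether the molecules were folded while they travelled. On a cold native gel containing potassium, a two-tetrad quadruplex made from one strand can migrate behind unfolded DNA purely because of its loop arrangement, and so be mistaken for a dimer. Here the sample was desalted, heated in formamide and separated in hot urea. A small two-tetrad fold does not survive those conditions, so mobility reflects chain length in the normal way. A new band at about twice the starting length is the coupled product.

Locate it by brief UV shadowing and cut it out, staying clear of the unreacted material. Crush the slice, soak it overnight in elution buffer, filter off the gel and desalt the solution. Measure absorbance at 260 nm and divide by the product's extinction coefficient and the path length to obtain its concentration. A slight displacement from the marker is expected, because the linker and base composition have small effects on migration.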